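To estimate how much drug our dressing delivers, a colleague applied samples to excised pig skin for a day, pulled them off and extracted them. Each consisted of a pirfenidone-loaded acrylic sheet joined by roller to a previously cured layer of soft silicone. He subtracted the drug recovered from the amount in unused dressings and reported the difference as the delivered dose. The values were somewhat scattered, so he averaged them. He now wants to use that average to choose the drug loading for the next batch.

Remake the dressings with the silicone cured directly on the acrylic, and repeat the measurement before choosing a loading. Silicone joined after curing can remain on the skin when the dressing is lifted. Any drug in that residue is then counted as delivered, and any separation during contact could interrupt delivery. Averaging corrects neither error. The residue may hold little drug, but the loading should still be chosen for a construction that comes off intact.

1. Cast an even matrix and dry it until residual solvent is below 1%, beginning with an hour at 80 °C. Poor drying puts the silicone cure at risk.
2. Cool it and fix it face up on a flat, heat-tolerant carrier.
3. Combine the silicone parts 1:1 in a centrifugal mixer. Use the mixture within roughly half an hour at 25 °C.
4. Spread 15–20 mg/cm² with a blade that overhangs the matrix. At around 10 mg/cm² or less, the layer may still detach. Pirfenidone's poor solubility in silicone is no reason by itself to go thinner, as release should change little between 10 and 20 mg/cm².
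5. Heat for 20 minutes at 80 °C or 10 minutes at 100 °C.
6. Weigh punched discs and calculate (coated mass − uncoated mass) / area. Adjust the blade gap as needed.
7. Cover the cured surface with low-density polyethylene and cut the dressings.
8. Apply and peel a few. If silicone smears or transfers, revisit solvent, coat weight and cure.

The evidence on bonding and thickness is limited, so confirm clean removal, drug content and release with these materials. Then repeat the skin experiment, using unused dressings from the new batch as the reference. Assay the skin and any receptor fluid to verify where the missing drug went. That result can guide loading, although clinical wound use will still require safety testing and validated sterilization.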